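Consensus land cover maps are meant to tell ecologists what grows where. They merge several maps into a score for each habitat, often read as percentage cover. Yet the scores also drop where the sources disagree, so a species living in badly mapped country can appear to avoid nearly every habitat. Finer imagery helps to reveal what is there.

The difficulty extends to any number that answers to two things. Groups that differ in the forgotten one will seem to differ in the one on the label.

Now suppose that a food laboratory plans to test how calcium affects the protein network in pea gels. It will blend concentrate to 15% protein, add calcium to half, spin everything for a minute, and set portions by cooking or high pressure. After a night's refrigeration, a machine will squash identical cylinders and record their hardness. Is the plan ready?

Hardness is this laboratory's habitat score. It is read as network strength, but it also registers flaws, and those will not be evenly shared. Calcium can turn the raw mixture into a feeble gel that keeps its bubbles despite spinning. Cooking merges them into cavities, while pressure makes them smaller. Those cavities probably help to soften cooked calcium gels, inviting the conclusion that calcium harms the network.

The plan needs two additions. Like the ecologist, look directly: cut open gels from every treatment and photograph them. Then measure the storage modulus, the stiffness under very slight deformation, which cavities generally disturb less than they disturb fracture. If hardness falls while stiffness holds and cavities grow, suspect trapped air. A weaker network becomes plausible when both fall and no cavities are visible.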